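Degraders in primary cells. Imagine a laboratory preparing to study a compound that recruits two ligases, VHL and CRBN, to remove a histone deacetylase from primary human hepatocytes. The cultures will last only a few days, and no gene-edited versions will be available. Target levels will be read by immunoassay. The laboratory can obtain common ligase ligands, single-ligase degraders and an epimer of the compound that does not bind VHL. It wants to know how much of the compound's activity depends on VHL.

The measurement should use one compound throughout and vary the availability of the ligase. Substituting the epimer changes the compound, sometimes enough to reverse the conclusion. With the VHL/CRBN degrader AB3067 in HEK293 cells, the epimer is more potent against BRD4 than the parent, even though the parent is tens of times less potent once VHL is deleted. A similar mismatch in hepatocytes would conceal the very dependence being sought.

The preferred design compares the parent in matched wild-type and knockout cells. Where knockouts cannot be had, competing ligands are the first substitute to try. The recipe comes from related degraders and has not been shown to equal a knockout, so the procedure starts by testing the blockade.

1. Pretreat hepatocytes with 20 µM VH298 to occupy VHL, then add a VHL-only degrader that works in these cells. Its target should be spared for the length of the experiment. Test 20 µM pomalidomide against a CRBN-only degrader in the same way. Do not interpret a blockade that fails this test.
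2. Pretreat three sets of cultures from one donor with vehicle, VH298 or pomalidomide, and leave the blockers present.
3. Add the parent compound as a threefold dilution series extending from 5 pM to 3 µM. Include wells with each pretreatment alone as baselines.
4. Sample over 24 hours. Determine the maximal degradation rate and the DC50, which is the concentration producing half-maximal degradation.
5. Calculate the shift as DC50 with blocker divided by DC50 without it, and compare the rates likewise. A large rise in DC50 under VH298 indicates a large contribution from VHL.

An epimer comparison earns trust when parent and epimer give identical curves in VHL knockouts, where CRBN is their only route. These cultures cannot provide that evidence. Leave the epimer out of the estimate, and report the parent's shift as the effect of chemical VHL blockade.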